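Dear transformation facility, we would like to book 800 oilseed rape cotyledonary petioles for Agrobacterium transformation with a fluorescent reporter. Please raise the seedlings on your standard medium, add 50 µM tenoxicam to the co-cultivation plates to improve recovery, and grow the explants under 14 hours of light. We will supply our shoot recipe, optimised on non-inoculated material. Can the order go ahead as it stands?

Thank you for the details. We notice that your additive and the stress it should counter start together. When a host's own reaction contributes to damage, it may need restraining in advance. That stress can also change which growth conditions are best.

For Chinese cabbage, tenoxicam increases shoots after infection by roughly 40% if it is in the germination medium, possibly through earlier suppression of defences. It offers no advantage during co-cultivation or shoot induction. Infection there also lowers regeneration and favours higher NAA. We suspect that your order could likewise yield fewer shoots than it should, but the evidence is limited, and the compound has disappointed in other Brassica work.

We recommend a pilot before committing 800 explants. We would compare 50 µM tenoxicam at germination alone, co-cultivation alone and shoot induction alone with solvent, using three replicates of 50 explants and an uninfected reference. We would also test your NAA level and several above it on inoculated petioles at fixed cytokinin. If the pattern holds in rape, the full order should use tenoxicam only at sowing, followed by the NAA level that suits infected explants best.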